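A mammary biologist would naturally assume that a well with no visible organoid held no progenitor. Yet I read that some progenitors make clones too small to see, and replating apparently empty wells reveals them.

Similarly, pharmacologists often accept a site marked by a light-activated drug analogue only if excess drug blocks the marking. Real sites for weak, greasy drugs can fail, possibly because the analogue binds more tightly. Both tests demand something that only some true cases offer.

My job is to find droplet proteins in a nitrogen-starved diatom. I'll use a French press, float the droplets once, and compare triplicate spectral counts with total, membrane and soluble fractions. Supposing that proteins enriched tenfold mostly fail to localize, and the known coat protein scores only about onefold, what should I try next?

Enrichment is my version of visibility or blocking, so my discards may hide residents. In crude algal preparations, a real, abundant coat protein can be unenriched against every control, perhaps through dilution by contaminants and shedding into other fractions. For this diatom, that is only a suspicion. I can't retest every reject as one replates wells, so I need another ranking.

Before remaking anything, I'll stain for intact droplets and confirm that the marker is abundant, without using its ratio as a standard. Then I'll admit the top 10% by length-normalized counts, remove obvious contaminants and work downward, letting neither induction nor predicted anchors reorder them. Tagging a few unenriched ones against a neutral lipid stain should show whether I was losing residents.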